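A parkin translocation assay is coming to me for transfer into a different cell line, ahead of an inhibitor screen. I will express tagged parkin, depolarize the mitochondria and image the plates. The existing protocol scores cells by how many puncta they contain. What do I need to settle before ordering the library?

I need to know whether that score sees partial inhibition. In SH-SY5Y cells overexpressing tagged parkin, counts respond to depolarization yet can miss inhibition that intensity and area catch. My line might behave similarly.

I will record each cell's count, summed punctum area, and mean punctum fluorescence divided by mean remaining cytoplasmic fluorescence. Then I will compare effect sizes across unstimulated, fully stimulated and partly inhibited wells on at least three plates. If counts resolve the partial response, they stay. If only area or intensity does, I switch. If nothing does, I revisit segmentation and timing before ordering.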